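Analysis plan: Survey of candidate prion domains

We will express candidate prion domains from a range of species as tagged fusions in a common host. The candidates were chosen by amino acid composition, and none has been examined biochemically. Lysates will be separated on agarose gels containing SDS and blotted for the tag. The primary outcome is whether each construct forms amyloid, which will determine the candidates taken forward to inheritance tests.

A construct will count as positive if a polymer smear appears in either its unheated or its boiled aliquot. Collapse to monomer will not be required, since that criterion rejects amyloids that partly survive boiling or need heat to enter the gel. The frequency of these behaviors is unknown, so every construct will receive both treatments.

Gently cleared lysates will be brought to 1% SDS and 50 mM DTT, divided, and held for 7 minutes at room temperature or in boiling water. Pairs will run in adjacent lanes, and transfers will include the wells.

| Unheated | Boiled | Call |
|---|---|---|
| Smear | Monomer | Conventional amyloid |
| Smear | Smear | Heat-resistant amyloid |
| Blank, monomer or well signal | Smear | Heat-resistant amyloid |
| Monomer only | Monomer only | None detected under these conditions |
| Nothing migrates | Nothing migrates | Check expression, clearing and transfer |

Each gel will carry a soluble control and a heat-sensitive amyloid, which must collapse before we interpret persistent smears. Positives will remain provisional until supported by cellular assemblies that bind thioflavin T and resist hexanediol.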